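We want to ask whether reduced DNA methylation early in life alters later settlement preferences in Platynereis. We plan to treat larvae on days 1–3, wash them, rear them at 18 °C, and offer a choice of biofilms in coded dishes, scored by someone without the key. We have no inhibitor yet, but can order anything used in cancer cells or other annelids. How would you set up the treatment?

Observer bias is the standard worry in a behavioural assay, and your coded dishes deal with it. The harder problem is selecting a drug on its success in other cells, animals or assays. How much of the target it affects, and what that costs the organism, can both change with species and age. A compound that looks excellent at an early harvest may leave nothing healthy to study later.

You need animals fit enough to choose a surface. Decitabine, the natural pick from cancer work, more than halves methylation at assayed sites in Platynereis when given at 50 µM over your window, but all the larvae later die. You could lose the experiment, or mistake their decline for altered preference.

Nor can you simply copy another annelid's recipe, because cytidine analogs transfer unreliably even among these worms, for reasons nobody knows. Zebularine is the preferred one in Owenia, yet lowers methylation there by only about 4% and stunts most larvae.

Test several compounds together on days 1–3. Include zebularine at 10, 25, 50 and 100 µM, lower doses of decitabine, matched solvent, and GSK-3484862 at about 5 µM. The last demethylates anemone embryos strongly without visible harm, but its performance in annelids is an open question. In at least three crosses, measure methylation by shallow enzymatic methyl sequencing with conversion controls, and follow siblings through to settlement age. Pick the lowest dose giving a consistent loss in viable, well-patterned animals, and calculate your replication from that loss, however modest.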